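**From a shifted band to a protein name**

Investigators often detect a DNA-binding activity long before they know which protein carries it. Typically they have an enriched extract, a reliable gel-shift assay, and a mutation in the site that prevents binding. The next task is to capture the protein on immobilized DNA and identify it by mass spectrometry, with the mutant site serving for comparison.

Bind each half of the extract twice, in opposite orders. A single parallel pull-down can hide the factor among nonspecific proteins while letting some into the control. After the first incubation, therefore, transfer the mutant-bead supernatant to fresh wild-type beads and the wild-type-bead supernatant to fresh mutant beads. Compare eluates from these second beads. Both samples have been precleared, and the control has been depleted of the factor. Experience with this procedure is limited, so verify by gel shift that only wild-type beads substantially remove the activity and that it survives both rounds.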